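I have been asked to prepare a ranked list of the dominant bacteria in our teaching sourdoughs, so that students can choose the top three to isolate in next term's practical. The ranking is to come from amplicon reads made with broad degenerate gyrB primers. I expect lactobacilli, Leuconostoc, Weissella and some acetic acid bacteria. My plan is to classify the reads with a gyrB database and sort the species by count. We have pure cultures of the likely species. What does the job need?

A ranking survives lost reads if every species loses the same fraction, and I can't count on that here. Most of these organisms are Firmicutes, in which broad gyrB primers also amplify the similar gene parE. For some food taxa, including the family of Leuconostoc and Weissella, parE can be the main product. Dropping it would cut some counts severalfold and leave others intact, easily enough to change my top three. So the database is the first thing to fix.

1. I will assign reads against gyrB and parE together, with every reference labelled by gene and species. A large unassigned block under the gyrB-only database would be a warning sign, and I won't delete anything before this step.

2. I will calculate parE / (gyrB + parE) for each species. The share tends to hold fairly steady within a species, but I need values for my own primers and doughs. If all are negligible, I can rank on gyrB.

3. Otherwise, I will take each species' gyrB plus parE reads and divide by all reads of both genes in that dough. I won't halve the counts of species that yield both. Species that yield only gyrB keep their counts and share the same denominator.

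4. I will mix our cultures in known proportions, put this mock through the same procedure, and compare it with both the pooled and the gyrB-only profiles. Recovering more reads doesn't guarantee a truer ranking. I need to look at each species, since Leuconostoc, for one, can remain low after pooling.

Any species still severalfold off in the mock will appear on the handout with its rank marked as unreliable. The students will pick their three from the pooled ranking, unless the gyrB-only version reproduces the mock better.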